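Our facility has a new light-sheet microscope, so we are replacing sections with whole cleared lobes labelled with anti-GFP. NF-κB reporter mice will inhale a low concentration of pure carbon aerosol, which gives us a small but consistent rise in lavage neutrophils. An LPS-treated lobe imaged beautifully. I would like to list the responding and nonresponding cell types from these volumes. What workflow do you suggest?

Reserve unfixed lungs for cell isolation, and let qPCR determine your list. Imaging a whole lobe still depends on each cell making detectable GFP. After such a gentle exposure the entire volume could resemble a control, however good the LPS lobe looks.

Find the transcriptional peak with a whole-lung time course. At that time, collect carbon, filtered-air and LPS groups, each with four or more independent preparations. Sort macrophages from lavage, including earlier samples, and prepare CD45-negative, fibroblast-depleted epithelium from dispase digests. Confirm type II identity with pro-surfactant protein C.

Quantify Cxcl1, Cxcl2, Cxcl5, Tnf and Nfkbia. Subtract the mean Actb and Hprt Ct from each target Ct, then subtract the corresponding air value to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt).

Several reproducible increases make a population a responder, even without fluorescence. Write "no detectable response" only when transcripts stay flat throughout yet rise with LPS. List type I cells as untested, because isolation loses most of them.

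Evidence for missed staining is narrow, and your optics might do better. Check by comparing your images with the qPCR calls.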